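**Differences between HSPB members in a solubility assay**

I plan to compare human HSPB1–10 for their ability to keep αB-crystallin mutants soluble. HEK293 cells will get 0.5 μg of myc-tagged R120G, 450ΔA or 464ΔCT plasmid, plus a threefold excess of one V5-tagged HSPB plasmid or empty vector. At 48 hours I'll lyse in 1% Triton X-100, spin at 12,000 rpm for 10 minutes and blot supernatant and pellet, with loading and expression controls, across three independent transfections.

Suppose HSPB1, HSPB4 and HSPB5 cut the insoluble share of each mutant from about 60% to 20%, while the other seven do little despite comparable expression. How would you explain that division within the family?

The division most likely reflects which members can co-assemble with mutant αB-crystallin. HSPB5 is wild-type αB-crystallin, HSPB4 (αA-crystallin) is its natural lens partner, and HSPB1 readily exchanges subunits with it. All three form large, dynamic oligomers. Supplied in excess, they would dilute the mutant subunits within mixed assemblies, reducing the abnormal contacts that drive aggregation. That also explains why they rescue three different mutants.

The other seven generally form smaller assemblies or favour other partners. HSPB2 pairs with HSPB3, for example, and HSPB8 works with BAG3. HSPB6 can bind αB-crystallin but is mainly dimeric, suggesting that binding alone is insufficient. They may still protect other clients well.

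Could the V5 tag create this ranking? It would have to selectively disable several members, yet it is short, all ten carry it, and three work well with it. Those three are also the ones expected from their oligomeric behaviour, so the tag is an unlikely explanation. I would read the result as selective rescue, probably through mixed oligomers.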